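In Bacillus subtilis with a luciferase reporter for the antibiotic-sensing transporter BceAB, an extra, induced copy of bcrC cuts the signal at high bacitracin doses to less than half that of the wild type. BcrC consumes bacitracin's target, undecaprenyl pyrophosphate (UPP), so it is tempting to conclude that target abundance drives sensing. However, responses to drugs that bind lipid II, such as mersacidin, also fall, while growth, viability and the bacitracin dose giving half-maximal signal (EC50) stay unchanged. The drop is therefore likely a general effect, and healthy cells do not protect you from misreading it. Its cause is unproven: excess enzyme could disturb cell wall synthesis or transporters, or the expression setup could simply dim the reporter.

Deleting bcrC lowers the bacitracin EC50 about 100-fold without detectably changing responses to lipid II-binding drugs. The likely explanation is that UPP accumulates. Results differ between labs, so check these effects in your own system.

1. By default, delete the main target-consuming enzyme instead of relying on overproduction alone, provided cells survive without it. B. subtilis, which has a second UPP phosphatase, survives without BcrC. Deletion does not tell you how much the target pool changes.
2. Run triplicate dose series, including zero drug, in exponentially growing altered and parent strains. Include a drug that activates the same sensor through another target.
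3. As a workable recipe, average luminescence per optical density at 25, 30 and 35 minutes after adding drug. Scale each strain from 0 to 100%, fit variable-slope curves against log dose, and compare EC50 values with an extra sum-of-squares F test. Compare raw signals too, because scaling hides changes in amplitude.
4. If the sensor regulates its own production, confirm any shift with the sensor under an independent promoter.
5. Before trusting an overproducer, run both drug series on one plate against an empty-vector strain given equal inducer. If your drug's EC50 rises while the second drug's response stays unchanged, that supports target dependence and overproduction is usable. Otherwise, treat the result as inconclusive and use the deletion.

The drop occurs with both BceAB and the related sensor PsdAB. Both the drop and the advantage of deletion are unproven for other enzymes, organisms and reporters, so keep the second drug as a control there. Accumulation is not always informative: mutations meant to build up heptaprenyl diphosphate, another suspected bacitracin target, leave the reporter response unchanged in minimal medium. Base a claim that target abundance drives sensing on a drug-specific EC50 shift, and do not accept a lower signal alone.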